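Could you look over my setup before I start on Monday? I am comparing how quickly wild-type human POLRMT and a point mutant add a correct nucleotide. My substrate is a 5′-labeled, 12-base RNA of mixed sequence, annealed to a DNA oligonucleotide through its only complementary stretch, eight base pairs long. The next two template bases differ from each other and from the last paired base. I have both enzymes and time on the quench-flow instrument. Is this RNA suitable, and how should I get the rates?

Keep the RNA you have. Primer choice becomes troublesome for POLRMT during initiation at the light-strand promoter, where a very short RNA must find its register on three identical bases. There the dinucleotide slips or makes a dead end, the +2 to +4 trimer works poorly, and you would want the phosphorylated +1 to +3 trimer. Your RNA is already held in one register by a unique eight-base-pair hybrid, with no repeat at the growing end. An ordinary single-nucleotide extension experiment will answer your question.

1. Preincubate the scaffold with excess enzyme, and confirm that adding more enzyme does not change the result.
2. Mix with the next correct NTP and quench with EDTA at times spanning the rise and plateau.
3. Resolve the samples by denaturing PAGE and divide extended RNA counts by total RNA counts.
4. Fit each time course to an exponential, checking that one phase describes it adequately.
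5. Repeat across NTP concentrations and fit kobs = kpol × [NTP] ÷ (Kd,app + [NTP]).

Compare both fitted constants between enzymes under identical buffer and temperature conditions.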